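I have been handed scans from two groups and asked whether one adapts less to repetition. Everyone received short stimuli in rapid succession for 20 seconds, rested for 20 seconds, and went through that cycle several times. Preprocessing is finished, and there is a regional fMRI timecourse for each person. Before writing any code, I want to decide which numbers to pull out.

A brief stimulus pushes BOLD up and then below baseline. Within a block, later responses ride on the summed dips of earlier ones, while the opening peak mostly escapes. A group with shallower dips could thus hold a higher plateau despite identical adaptation, and dividing by the peak would leave that difference intact.

I need to see the dip itself, which is exposed once stimulation stops. After checking recovery, I'll convert to percent change from −4 to 0 s. Then I'll average the transient at 4–6 s, the plateau at 12–20 s, and the offset at 26–30 s, confirming those windows on the pooled curve.

I'll compare groups on each, and on plateau minus transient. The crucial check is whether the higher plateau comes with a shallower offset. If so, I'll retest among people matched on offset. A surviving gap favors altered adaptation, provided confidence intervals support similar transients and offsets. A vanishing gap leaves the question open, since adaptation and undershoot might share a cause. This reasoning has only modest empirical support, so I'll let our offsets show whether it applies.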